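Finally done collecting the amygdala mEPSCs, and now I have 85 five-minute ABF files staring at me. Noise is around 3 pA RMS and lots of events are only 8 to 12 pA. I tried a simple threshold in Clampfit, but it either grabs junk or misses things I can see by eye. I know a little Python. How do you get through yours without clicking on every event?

I'd use template matching, which uses event shape to separate minis from noise. Your small events are only three to four times RMS, where a simple threshold struggles.

The quickest route is Clampfit's Template Search. Average 30 to 50 clean events into a template and start with a match threshold around 3.5 to 4. For 85 files, I'd script it by loading them with pyABF, low-pass filtering at about 1 kHz, masking test pulses, and running Clements-Bekkers template matching. Save each event's time, amplitude, rise and decay to a CSV.

Before running everything, hand-mark 30 seconds from five or six cells, including your noisiest, and choose the threshold that best balances misses and junk. Then run it on the inverted traces, where detections give you a rough false positive rate. Lock the settings, run the batch blind to condition, and inspect one overlay of detected events per cell.

If events often overlap, deconvolution separates them better, and Stimfit includes it. If small ones still get missed, try miniML, a Python deep learning detector that may need some retraining on your recordings.

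Compare RMS noise between groups before trusting the results, and use one amplitude cutoff throughout, around 6 to 8 pA. This close to the detection limit, a change in noise or amplitude can masquerade as a change in frequency.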